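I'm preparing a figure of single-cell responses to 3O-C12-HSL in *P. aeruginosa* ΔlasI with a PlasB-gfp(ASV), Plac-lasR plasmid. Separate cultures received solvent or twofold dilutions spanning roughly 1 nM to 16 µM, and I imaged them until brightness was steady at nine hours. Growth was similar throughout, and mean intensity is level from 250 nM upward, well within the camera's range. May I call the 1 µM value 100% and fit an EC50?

The customary approach treats 1 µM as the maximum, and its flaw is that some setups are still climbing at that concentration, which makes the EC50 look too low. Your curve is flat from well below 1 µM to well above it, so go ahead.

For each replicate, calculate y = 100 × (F − F₀)/(F₁ − F₀), where F₀ is mean intensity with solvent and F₁ is mean intensity at 1 µM. Fit y = 100 × cⁿ/(EC50ⁿ + cⁿ), with concentration c and slope parameter n. Your twofold spacing already gives points around the midpoint. Report uncertainty across independent cultures, and show fraction ON separately because it tends to saturate earlier.

The strain and endpoint can stay too. Plac-lasR may leave a lasR deletion without detectable receptor activity, but yours retains the chromosomal gene. GFP(ASV) can have a half-life of around six hours, making early readings misleading, but you waited for steady brightness.

Sensitivity is inconsistent between laboratories, so quote the EC50 for these conditions and recheck the plateau if you change them.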